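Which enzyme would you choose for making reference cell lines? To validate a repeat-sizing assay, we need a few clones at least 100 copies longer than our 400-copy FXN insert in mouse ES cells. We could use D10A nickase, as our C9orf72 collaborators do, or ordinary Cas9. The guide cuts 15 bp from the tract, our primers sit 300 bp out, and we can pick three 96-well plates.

One of those choices is recommended by experience with a different repeated sequence. Such experience transfers poorly, since the lesion that lengthens one motif can be unproductive at the next. No one has established why.

Your collaborators have good reason to nick, because cutting C9orf72 often shortens or deletes it. FXN can behave quite differently, surviving a cut while showing no detectable growth after a nick. Following them could leave you without a single longer standard.

Choose ordinary wild-type Cas9. Its double-strand break leaves most FXN tracts as they were, and can add 100–240 copies in about 3% of clones. Electroporate two million cells with 120 pmol of protein precomplexed with 230 pmol of guide, and fill all three plates. You might get eight or nine expansions, but the rate is poorly pinned down and not every lab agrees, so check plate one against untreated subclones. Small cut-site indels shouldn't reach your primers. Before adopting a clone as a standard, establish its length, purity and mosaicism by long-read sequencing.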